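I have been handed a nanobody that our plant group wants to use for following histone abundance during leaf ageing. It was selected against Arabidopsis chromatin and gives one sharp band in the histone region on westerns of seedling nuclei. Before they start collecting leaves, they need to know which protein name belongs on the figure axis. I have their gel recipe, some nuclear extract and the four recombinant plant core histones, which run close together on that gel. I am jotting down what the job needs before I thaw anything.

A hasty answer would attach one histone's name to a band that might need two. Nanobodies often bind folded surfaces, and histones that overlap in a gel can probably pair up again on the membrane as SDS leaves. If I only ran one protein per lane, I could get four blanks and go chasing a plant variant for nothing.

So my most important decision is to put natural partners together on the first gel. I'll load ladder, extract, then H2A, H3, H2B and H4, an order that stops spillover from uniting partners. After a gap come H2A with H2B, H3 with H4, and all four. At the far end go another ladder, extract and four-histone mixture. Spare wells get sample buffer.

I'll use assembled complexes if I can borrow them, and otherwise equimolar mixtures. Each histone starts at 0.5–1 µg, identical alone and mixed, adjusted against the staining of an extract load that gives signal. I must keep the group's gel and transfer conditions, because sharper separation could remove the overlap. After checking Ponceau, I'll cut through the second ladder, probe the main piece and give the end piece detection reagents only.

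If one histone reacts, it is sufficient. If a pair reacts while its members stay blank, binding depends on the partner. If only all four react, I'll drop each in turn.

I'd confirm a pair in two ways. For an overlay, I'll blot each member separately, incubate replicate strips with soluble partner or buffer, wash and probe. Only partner-treated strips should respond. For ELISA, I'll coat dilutions from 10 µg/mL of single histones, H2A–H2B dimers, H3–H4 tetramers and nucleosomes, with an irrelevant nanobody for background and conventional histone antibodies to verify coating.

This behavior is documented for just one nanobody, so I can't guess the odds. Variants and modifications can wait until complexes fail too. Even a confirmed pair won't tell me whether both chains touch the nanobody, but it would change that axis label.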